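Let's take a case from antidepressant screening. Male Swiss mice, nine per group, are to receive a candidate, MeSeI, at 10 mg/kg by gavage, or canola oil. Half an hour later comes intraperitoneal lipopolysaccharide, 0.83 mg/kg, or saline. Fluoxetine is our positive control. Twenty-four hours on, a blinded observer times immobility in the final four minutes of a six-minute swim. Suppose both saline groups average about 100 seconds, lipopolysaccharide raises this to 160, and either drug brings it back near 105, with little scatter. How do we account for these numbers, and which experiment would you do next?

Lipopolysaccharide adds about 60 seconds of immobility, and either drug removes about 55 of them, or roughly 90%. MeSeI does nothing apparent in saline-treated mice, so its effect depends on the inflammatory challenge.

I would consider whether this simply reflects movement. A stimulant could reduce immobility, but it would have to remain active a day after one dose, and it should also lower the saline group's score, which at 100 of 240 seconds has plenty of room to fall. That explanation fits poorly. Lingering sickness is more credible, but at this dose the marked locomotor suppression peaks in the first several hours and has usually largely subsided by 24 hours, which is why that interval is used. Some residue is possible, but it is unlikely to account for the whole increase.

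The timing does limit the mechanism you can claim. Because MeSeI is given before lipopolysaccharide, it could blunt the initial cytokine response, so that the behavioural change never develops, or it could act on the downstream brain processes. Both are real protection, and fluoxetine's success doesn't separate them, since it also has anti-inflammatory effects.

I would read these numbers as MeSeI preventing the lipopolysaccharide-induced increase in immobility, an antidepressant-like effect similar in size to fluoxetine's at these doses. Next, I would compare the present pretreatment with dosing after the cytokine surge, for example at 23 hours, keeping the saline and vehicle groups. Run a brief open field just before the swim to confirm normal movement, and measure plasma TNF and IL-6 at about two hours in satellite animals. If only pretreatment works and cytokines fall, suppression of the initial inflammation is the likeliest account. If late dosing also works without increasing locomotion, MeSeI can reverse an established behavioural change.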